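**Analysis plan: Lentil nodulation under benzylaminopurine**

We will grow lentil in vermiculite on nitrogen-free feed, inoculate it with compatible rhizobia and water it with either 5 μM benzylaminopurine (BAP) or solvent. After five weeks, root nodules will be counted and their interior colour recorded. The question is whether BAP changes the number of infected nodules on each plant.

Colour will be checked before serving as the endpoint. BAP-treated chickpea forms uninfected pseudonodules that appear pink at maturity; whether lentil does is unknown.

We will add uninoculated BAP and uninoculated solvent groups, halve mature structures and stain sections with toluidine blue, using inoculated solvent controls as the reference for infected cells. Apparent infection in uninoculated plants will prompt a re-inoculation test on sterile-grown seedlings.

If only infected nodules are pink, we will analyse pink counts. If pink structures lack infected cells, we will score by sections.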